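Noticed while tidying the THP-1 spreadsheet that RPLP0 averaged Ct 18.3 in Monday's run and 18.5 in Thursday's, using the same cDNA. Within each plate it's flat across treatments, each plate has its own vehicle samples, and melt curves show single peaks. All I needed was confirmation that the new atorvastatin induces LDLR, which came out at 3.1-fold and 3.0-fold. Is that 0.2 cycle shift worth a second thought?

No, a 0.2 cycle shift is ordinary variation between runs, easily produced by a fresh master mix or a slightly different automatic threshold. Because each plate has its own vehicle samples, it cancels out of the fold change. With RPLP0 flat across treatments and LDLR at 3.1-fold and 3.0-fold, you have your confirmation and can go ahead with the new atorvastatin.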